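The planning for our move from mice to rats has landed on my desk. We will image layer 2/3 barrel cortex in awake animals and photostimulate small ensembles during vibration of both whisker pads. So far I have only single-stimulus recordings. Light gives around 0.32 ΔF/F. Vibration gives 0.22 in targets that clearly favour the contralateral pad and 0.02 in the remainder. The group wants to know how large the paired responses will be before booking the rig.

The usual move would be to add the two responses and take something off every cell for sensory inhibition, but that shortchanges the cells the whiskers drive well. They tend to reach the full sum. The deficit belongs to untuned and ipsilateral-preferring neurons.

Calling the light response P and the vibration response S, I will pencil in P + S = 0.54 for the driven group. For the remainder, I will use P + S − D with D = 0.1, giving 0.24.

I should confirm the classes on separate trials, using the area under the ROC curve (AUC) between sides for preference, and 2 × AUC − 1 for vibration against blanks for responsiveness. Even handpicked ensembles may be mostly untuned, so I must split them before averaging.

My starting D comes from thin evidence in mice and may not carry over to rats. The first booking should therefore interleave light, vibration, paired and blank trials. From the paired response C, I will calculate D = P + S − C for each class and session. If the pattern holds, D will approach zero as responsiveness rises.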